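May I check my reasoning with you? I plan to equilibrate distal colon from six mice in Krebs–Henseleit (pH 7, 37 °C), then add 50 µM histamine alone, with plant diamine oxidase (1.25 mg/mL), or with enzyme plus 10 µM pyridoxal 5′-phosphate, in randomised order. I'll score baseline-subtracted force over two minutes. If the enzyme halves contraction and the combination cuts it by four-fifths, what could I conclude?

One thing to weigh is that pyridoxal 5′-phosphate (PLP) is an aldehyde that can condense with histamine, so it could lower free agonist without helping the enzyme. The reaction is one-to-one, however, so 10 µM PLP could remove at most a fifth of your 50 µM histamine. On an ordinary concentration-response curve, going from half the control force to a fifth needs roughly a threefold or greater fall in agonist. Trapping could achieve that only if the enzyme had already removed most of the histamine and PLP then reacted almost completely. That is unlikely within minutes at these dilute concentrations, especially with the protein's lysines competing for it.

PLP might also act on the tissue itself, for example at purinergic receptors, but 10 µM seems too little to remove over half of the remaining histamine response. A histamine-plus-PLP arm without enzyme would cheaply check both possibilities, and I would expect it to look much like histamine alone.

The other limit is how far force reports catalysis. The relationship is nonlinear, so moving from 50% to 80% inhibition does not mean 1.6 times the enzyme activity. Plant diamine oxidase also uses copper and topaquinone, so a benefit from PLP would not show that you had restored its cofactor.

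With that result, you could reasonably conclude that the enzyme preparation reduces histamine-evoked contraction of mouse distal colon and that PLP strengthens the inhibition under these conditions. Histamine breakdown is the likeliest basis of the enzyme's effect, and simple trapping by PLP is unlikely to explain the extra reduction. To claim specifically that PLP speeds that breakdown, measure histamine loss in the same buffer over the same two minutes.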